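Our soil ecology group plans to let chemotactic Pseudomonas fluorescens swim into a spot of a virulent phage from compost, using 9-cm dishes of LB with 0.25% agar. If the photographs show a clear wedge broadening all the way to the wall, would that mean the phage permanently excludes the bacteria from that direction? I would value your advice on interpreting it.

It would show widening over those few centimeters only. With E. coli and T4 or T7, and P. aeruginosa and phiKZ, such wedges in rich soft agar typically close, leaving a thin infection moving with the front. Closure is plausible for your pair but needs checking.

Repeat from a corner of 24-cm plates for about 48 hours, with a phage-free control and doses from a few to at least 10,000 plaque-forming units. If a narrow trail persists with phage at its tip, call the wedge transient. Otherwise, claim only what you see over the distance followed.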